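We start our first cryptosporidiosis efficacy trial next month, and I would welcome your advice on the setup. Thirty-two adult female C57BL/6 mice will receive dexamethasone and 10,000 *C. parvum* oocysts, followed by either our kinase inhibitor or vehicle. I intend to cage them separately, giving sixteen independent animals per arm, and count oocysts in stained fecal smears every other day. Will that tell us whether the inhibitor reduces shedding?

It may not, because separation can leave your controls barely infected. Expect nearly all mice in fours to shed, but only about three in five lone mice, with much lower output. Those figures rest on limited evidence, so check shedding in a grouped pilot.

Set up eight cages of four and randomly allocate four cages to each arm. Ear-mark the animals and take pellets directly from each, returning it promptly. Compare cage averages of each mouse's log(mean count + 1), zeros included, and add cages if the pilot suggests inadequate power.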